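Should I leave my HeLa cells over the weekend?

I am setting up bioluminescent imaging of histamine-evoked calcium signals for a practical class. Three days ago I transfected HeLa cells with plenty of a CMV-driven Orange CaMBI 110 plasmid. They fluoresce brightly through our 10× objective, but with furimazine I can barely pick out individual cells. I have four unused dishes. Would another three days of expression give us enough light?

Look at the fluorescence under high magnification first. When overexpressed, Orange CaMBI 110 collects into puncta, in HeLa cells as well as neurons. Those cells remain fluorescent, so they can look excellent at 10×, yet they produce little bioluminescence and ignore stimulation. A weekend of further expression could cost you the cells that still work.

If you see bright specks, transfect fresh cells and image sooner, or try less plasmid. If the fluorescence is faint and smooth, another day may help. If it is bright and smooth, work on detection: try 100 µM furimazine, a high-aperture 40× lens, no emission filter, 2×2 binning and 2-second exposures.

I cannot give you an established best day for transfected HeLa cells. Find yours by counting speckled cells daily, starting the day after transfection. Schedule the class for when fluorescence is still diffuse and a spare dish measurably brightens with histamine. Have the students reject speckled cells before they see any traces and report the proportion rejected, because leaving those cells in drags the average response down.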